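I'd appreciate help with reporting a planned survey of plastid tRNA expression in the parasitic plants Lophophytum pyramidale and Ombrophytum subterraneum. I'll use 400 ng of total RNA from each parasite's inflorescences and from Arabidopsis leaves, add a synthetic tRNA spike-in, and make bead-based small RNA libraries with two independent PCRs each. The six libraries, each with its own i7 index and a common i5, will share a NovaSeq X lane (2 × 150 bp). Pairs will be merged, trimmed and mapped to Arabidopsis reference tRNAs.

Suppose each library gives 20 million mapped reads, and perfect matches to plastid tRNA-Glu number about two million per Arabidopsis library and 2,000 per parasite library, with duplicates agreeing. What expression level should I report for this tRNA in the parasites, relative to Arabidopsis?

Taken at face value, the counts give 100 reads per million in each parasite against 100,000 in Arabidopsis, a ratio of 0.1%. That must be set beside the rate of read misassignment.

On patterned flow cells, index hopping typically affects roughly 0.1 to 2% of reads. With a common i5, one i7 swap produces another valid sample identity. The two Arabidopsis libraries supply four million tRNA-Glu reads, so hopping of only about 0.25%, spread over five other indices, would put 2,000 into each parasite library. That is the entire signal. Duplicates would agree because they share the same pool, and a spike-in common to all samples cannot reveal the transfer.

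Perfect matching adds a second problem. These holoparasites have extremely reduced, divergent plastid genomes, so any retained tRNA-Glu is unlikely to be identical to that of Arabidopsis. The analysis would count stray Arabidopsis reads while discarding authentic parasite ones.

No relative expression level should be reported from these counts. They most likely represent misassigned Arabidopsis reads, and the defensible wording is that expression was not demonstrated above expected cross-sample background. This does not prove absence or set a 0.1% ceiling on a divergent tRNA. Finding other Arabidopsis-specific sequences at about the same ratio would confirm the leakage. The survey should use unique dual indices or sequence Arabidopsis separately, include a distinct spike-in for each sample, and map against the parasites' own sequences.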